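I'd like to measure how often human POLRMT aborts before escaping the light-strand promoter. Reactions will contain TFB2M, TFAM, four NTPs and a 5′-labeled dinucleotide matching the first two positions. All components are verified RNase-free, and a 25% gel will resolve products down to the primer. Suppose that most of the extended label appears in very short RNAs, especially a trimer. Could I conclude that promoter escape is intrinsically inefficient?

Short bands usually raise fears of degradation, but your RNase-free components make that unlikely.

The larger difficulty is that you are supplying an artificial starting piece and reading its fate as the enzyme's natural behavior. Such a piece may have side reactions of its own, however well it pairs, and their products can be the same size as real intermediates.

LSP starts with a run of three identical bases, on which your dinucleotide slips. It also adds the +4 nucleotide prematurely, probably through misalignment, giving a trimer that goes almost nowhere. Scoring these as ordinary abortive transcripts would exaggerate the failure rate, so your conclusion wouldn't follow.

Prime instead with the trinucleotide covering +1 to +3, carrying the label on its 5′ phosphate. For reasons not understood, this homopolymer is extended accurately and well, whereas the safer-looking +2 to +4 version is that very dead-end trimer. Verify that the repeated nucleotide alone gives no ladder, that the +4 nucleotide alone adds one base, and that all four give run-off. Then measure the ratio of short to full-length products, and report it as applying to primed initiation.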